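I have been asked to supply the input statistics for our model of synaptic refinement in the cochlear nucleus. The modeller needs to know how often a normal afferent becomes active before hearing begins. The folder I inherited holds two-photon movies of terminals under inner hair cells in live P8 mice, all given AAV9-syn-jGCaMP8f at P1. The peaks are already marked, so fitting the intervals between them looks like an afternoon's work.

A quick fit could drive the model with about ten times too few events. Virally labelled terminals this young probably contain too little sensor to reveal small transients, and every miss lengthens an apparent interval. I need recordings from Snap25-GCaMP6s pups, older indicator notwithstanding, and will fit those intervals instead. Multiplying by ten won't do, because that factor rests on thin evidence and cannot restore timing. I'll check whether the dimmest inherited terminals look quietest, label the viral rates as lower bounds, and remind the modeller that transients aren't single spikes.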